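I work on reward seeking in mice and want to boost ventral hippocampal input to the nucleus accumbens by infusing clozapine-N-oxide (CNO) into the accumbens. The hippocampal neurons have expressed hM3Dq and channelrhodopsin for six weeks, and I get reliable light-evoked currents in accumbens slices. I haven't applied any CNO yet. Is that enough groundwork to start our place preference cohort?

Those currents arise when light drives glutamate release from hippocampal axons, so they show only that the connection works. They cannot tell you which way hM3Dq will push it. Despite exciting cell bodies, the receptor can depress transmission at terminals. At rat ventromedial prefrontal synapses in the basolateral amygdala, the tentative expectation is a loss of about one-third. Reports from different labs conflict, and your mouse synapse needs its own measurement.

Use slices free of hippocampal cell bodies, add picrotoxin, and clamp at −70 mV. Set responses near 100 pA, delivering pulse pairs separated by 50 ms every 30 seconds. Once you have five stable minutes, wash in 10 μM CNO and average the closing five minutes. Compute 100 × (CNO − baseline)/baseline and test for change in either direction. If the first response drops while the second-to-first ratio climbs, release has probably fallen. Confirm that both stay constant in channelrhodopsin-only mice.

Start the cohort only if the currents increase. Then cross receptor expression with drug treatment and track locomotion.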